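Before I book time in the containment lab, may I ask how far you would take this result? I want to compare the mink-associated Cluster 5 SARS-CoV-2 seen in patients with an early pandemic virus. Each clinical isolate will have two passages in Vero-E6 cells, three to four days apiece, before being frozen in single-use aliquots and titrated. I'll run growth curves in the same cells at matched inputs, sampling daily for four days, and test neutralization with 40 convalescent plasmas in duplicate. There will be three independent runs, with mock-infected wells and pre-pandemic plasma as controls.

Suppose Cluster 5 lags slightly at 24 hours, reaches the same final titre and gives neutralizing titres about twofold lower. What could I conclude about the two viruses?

Growing a stock lets the cells select among whatever variants are present, and Vero-E6 cells favour changes around the spike furin cleavage site. So would you still be testing the patients' viruses? A culture variant would need to take over much of one stock to shift the plasma titres twofold. That becomes a real risk with serial passage, but after two passages such variants are usually a minority, and both isolates have the same short history. Routine sequencing of the stocks will confirm their identity, and I wouldn't expect adaptation to explain your result.

I'd conclude that Cluster 5 grows slightly more slowly at first in Vero-E6 cells, reaches the same yield, and is modestly less sensitive to convalescent antibodies. Twofold is within the noise for one plasma, but a consistent paired shift across 40 plasmas and three runs is credible, so report the geometric mean ratio with its confidence interval. Most plasmas should still neutralize it, although the weakest may drop below detection. Those conclusions concern growth and neutralization in culture, and I'd book the time.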